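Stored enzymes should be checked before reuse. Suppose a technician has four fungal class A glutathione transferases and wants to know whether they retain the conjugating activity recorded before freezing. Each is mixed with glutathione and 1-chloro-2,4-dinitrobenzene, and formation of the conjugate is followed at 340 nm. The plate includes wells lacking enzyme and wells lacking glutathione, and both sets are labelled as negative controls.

Glutathione-free wells can hold real activity when the reaction does not consume glutathione. This happens when fungal class A enzymes cleave 4-methylumbelliferyl acetate, and the two conditions must then be scored independently. Here, however, the measured product is a glutathione conjugate, which cannot form without glutathione. Those wells are valid negative controls, and the usual analysis applies. Take the initial slope of each complete reaction, subtract the enzyme-free slope obtained with both substrates, and divide by the amount of protein. Compare the result with the value recorded under the same conditions before freezing.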